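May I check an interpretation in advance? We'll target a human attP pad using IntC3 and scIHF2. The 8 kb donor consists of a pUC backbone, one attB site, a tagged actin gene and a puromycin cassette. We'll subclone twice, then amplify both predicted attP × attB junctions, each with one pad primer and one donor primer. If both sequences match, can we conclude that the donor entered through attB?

Free plasmid is the usual worry, but it can't supply these products by itself, because each needs a primer site in the pad. You are also testing only one route, which can mislead when an enzyme has competing partners to choose from. IntC3 is a case in point: with attB and attL on the same donor, it favours attL and inserts the whole plasmid, so an attB screen misses targeted clones.

That requires an attL on the incoming plasmid. Yours carries only attB, and such donors recombine as expected. Use your planned primers, and if the sequences show attR at one end and attL at the other, report insertion at the pad through attB.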